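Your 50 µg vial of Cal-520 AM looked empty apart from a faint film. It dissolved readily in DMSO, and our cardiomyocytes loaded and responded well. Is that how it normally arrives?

Yes, that's normal. Fifty micrograms is so little material that it often dries to a barely visible film, and your good loading and responses show the dye is fine. Keep any remaining DMSO stock in tightly capped, single-use aliquots at -20 °C, protected from light and moisture.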